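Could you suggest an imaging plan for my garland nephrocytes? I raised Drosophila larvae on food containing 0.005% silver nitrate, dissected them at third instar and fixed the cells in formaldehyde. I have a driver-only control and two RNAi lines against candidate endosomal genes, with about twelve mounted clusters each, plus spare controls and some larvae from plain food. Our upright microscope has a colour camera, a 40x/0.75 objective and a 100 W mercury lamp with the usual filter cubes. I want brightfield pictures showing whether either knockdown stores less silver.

Silver inclusions in fixed nephrocytes can be merely yellowish until ultraviolet light turns them permanently brown. If you photograph them untreated or carefully shielded, loaded cells may look nearly empty, and your control may resemble a knockdown. Give every cluster the same deliberate UV exposure before taking its picture.

1. Warm up the mercury lamp. Choose the objective, lamp attenuation and fluorescence field diaphragm setting, and keep them throughout.
2. Set the dose on a spare silver-fed control. Photograph it before UV and after cumulative exposures of about 5, 10, 20 and 40 seconds through the DAPI cube. Take the shortest time beyond which darkening stops. About 10 seconds has worked with a lamp like yours, although it is not a proven optimum.
3. Fix the camera settings on that developed control.
4. Locate and focus each experimental cluster in brightfield, because searching under DAPI illumination gives uneven doses. If you need any fluorescent labels, record them now with equal exposures, as UV can bleach them.
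5. Select the DAPI cube, open the shutter for your chosen time and close it.
6. Return to brightfield, photograph several focal planes and merge them by focus stacking to include granules at all depths.
7. Repeat for every cluster of all three genotypes, including any that look empty. Avoid overlapping the exposed fields.
8. Treat the plain-food cells identically. They should have no brown granules, while silver-fed controls should have distinct ones.

A knockdown that stays nearly clear after this may have impaired uptake or impaired delivery to lysosomes, and a short fluorescent dextran pulse will help separate the two. Describe the differences qualitatively, since the gain in contrast has not been measured and darkness has not been shown to be proportional to silver content.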